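An assay undercounts when its signal depends on something that need not accompany the event being studied.

Vaccine side effects in trout, for example, are often graded on a scale built around abdominal adhesions. A fish can develop pigment spots or accumulate fluid without its organs sticking together, so an affected animal scores well.

Likewise, extra copies of a bacterial gene are often counted through a fluorescent neighbor. This works only if the copied stretch includes the neighbor, and amplifications that leave it out go unrecorded.

**Exercise**

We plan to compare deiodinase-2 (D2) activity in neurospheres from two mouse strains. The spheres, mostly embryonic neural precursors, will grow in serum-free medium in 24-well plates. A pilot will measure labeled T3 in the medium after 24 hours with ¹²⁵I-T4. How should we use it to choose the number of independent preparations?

**Solution**

T3 production need not bring release, just as injury need not bring adhesions or duplication include a marker. Precursor-rich cerebral organoids near day 20 can have active D2 with no detectable T3 in their medium, possibly through retention. Neurospheres may behave similarly. If so, the pilot would estimate background noise, and extra replicates would not rescue the comparison.

Base the sample size on sonicates, with unlabeled T3 to compete for the product-destroying deiodinase-3. Begin with 50–100 µg protein, 20 mM dithiothreitol, 1–2 nM T4 plus tracer and 10 nM T3. Incubate for 1–3 hours at 37°C with blanks, and extract the whole reaction. Sample medium from sister cultures too, since activity found only in sonicates would confirm the suspicion. Average the pools within each preparation, and calculate replication from the variation between those sonicate means.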